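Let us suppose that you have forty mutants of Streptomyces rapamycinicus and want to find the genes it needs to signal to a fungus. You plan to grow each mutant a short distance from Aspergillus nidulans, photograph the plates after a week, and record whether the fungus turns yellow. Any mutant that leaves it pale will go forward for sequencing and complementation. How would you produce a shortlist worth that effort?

Most of you would reach for minimal agar. The wild type induces yellow pigment without contact, but that colour seems much harder to see in dense growth, so you could shortlist mutants that signal perfectly well. Thin mycelium shows it readily. Pour nutrient-free agar, therefore, and give each partner its own food: a plug of Aspergillus minimal agar for the fungus, and a separate M79 plug for the bacterium. Incubate for seven days at 30°C, including wild-type pairings and the fungus alone. Shortlist mutants that grow normally yet leave the fungus pale while the wild type colours it.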